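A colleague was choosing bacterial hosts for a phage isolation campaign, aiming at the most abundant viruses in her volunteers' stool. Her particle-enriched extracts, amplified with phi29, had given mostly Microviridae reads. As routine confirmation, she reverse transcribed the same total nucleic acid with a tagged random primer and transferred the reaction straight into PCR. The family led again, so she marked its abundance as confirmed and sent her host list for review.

The host list rests on an unconfirmed ranking. Her second workflow, sequence-independent single-primer amplification, can yield as much Microviridae as phi29 does. Reverse transcriptase copies single-stranded DNA, and leftover primer probably adds the second tag during PCR. Both preparations may therefore favor these genomes, and their agreement cannot exclude an artifact. Laboratories report mixed results, so she should check her own material. Before ordering hosts, she should measure the leading Microviridae and tailed phages by quantitative PCR in unamplified extract, then rank the targets by genome copies.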